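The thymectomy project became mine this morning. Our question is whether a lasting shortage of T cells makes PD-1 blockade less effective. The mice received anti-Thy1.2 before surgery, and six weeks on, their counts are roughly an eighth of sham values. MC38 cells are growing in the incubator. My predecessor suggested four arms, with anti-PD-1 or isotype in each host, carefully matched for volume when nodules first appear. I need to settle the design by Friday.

Matching volumes makes the arms comparable, but the task may still be too easy. The surviving T cells work, and against tiny MC38 nodules they can be enough.

My first cohort will therefore explore starting size: palpable, 100–150 and 150–200 mm³, with antibody alone or isotype. Bigger tumors respond in some laboratories and resist in others, so I must see for myself. Both hosts go in, since a sham response cannot tell me whether they differ.

Only if no size separates them will I use this fallback:

1. I implant 100,000 cells under the thigh skin and randomize at 100–150 mm³.
2. That day, all mice receive 12 Gy with the body shielded and 4 mg/kg cisplatin intraperitoneally.
3. Two, five and eight days later, I inject anti-PD-1 or isotype at 10 mg/kg intraperitoneally.

Shams should now gain from blockade while depleted mice do not, probably because the released antigen calls for more T-cell expansion than they can supply. That expectation rests on little evidence, so I'll first confirm that shams benefit. Then I'll test the host × treatment × time interaction in a mixed model of log volume.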